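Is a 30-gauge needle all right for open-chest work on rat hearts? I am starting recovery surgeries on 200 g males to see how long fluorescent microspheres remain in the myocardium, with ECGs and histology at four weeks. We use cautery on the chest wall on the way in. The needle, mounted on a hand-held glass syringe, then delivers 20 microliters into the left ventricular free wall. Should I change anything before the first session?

Best answer: That is a standard setup, and you can go ahead. Needles become a serious bleeding hazard in rat hearts when current passes through them, as in AV node ablation. Coagulated muscle grips the metal and is torn away with it, which is why a small blunt electrode laid on the surface is preferred for that job. Yours sits on a glass syringe and carries no current, and your cautery is used only on the chest wall. Nothing will bake tissue onto the shaft.

Enter at a shallow angle, avoiding visible coronary vessels, and keep the bevel within the wall. Draw back slightly to make sure that you are not in the cavity, then inject slowly and look for local blanching. Pause a few seconds before withdrawing, and press lightly with a swab if the site oozes. Close once it is dry, and give your usual analgesia.

Labs report differing experience with cardiac needle procedures, so check bleeding and leakage of beads in your first few animals.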